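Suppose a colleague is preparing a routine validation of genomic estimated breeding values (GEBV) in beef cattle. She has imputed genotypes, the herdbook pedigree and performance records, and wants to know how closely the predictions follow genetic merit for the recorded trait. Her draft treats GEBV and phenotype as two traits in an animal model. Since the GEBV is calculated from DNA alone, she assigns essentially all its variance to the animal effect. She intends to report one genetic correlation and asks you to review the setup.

The two-trait model is a good choice, but the draft forces GEBV heritability to be 1. That is the expectation for error-free marker sums under a correct pedigree. In beef cattle with imputed genotypes and recorded pedigrees, the estimate is near 1 in some populations and as low as about 0.4 in others. Her model cannot show which kind she has, so the essential revision is to estimate the GEBV residual variance.

She should start with genotyped animals that were not used in training and exclude any whose genotypes conflict with the pedigree. The relationship matrix should reach back at least three generations where records allow. Phenotypes need pre-adjusting, and contemporary groups with only one record should go.

The GEBV takes a mean as its fixed effect, and the phenotype takes contemporary group. A 200-, 400- or 600-day weight also needs maternal genetic and permanent environmental effects. Bivariate REML should then estimate both additive variances, the additive covariance and both residual variances. The residual covariance belongs in the model only if some animals have both a GEBV and a phenotype. The revision adds two parameters at most. Whether it gives a better estimate of prediction accuracy is unsettled, but it does reveal GEBV variation that fails to follow the pedigree.

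From that fit, she can divide the GEBV's additive variance by the sum of its additive and residual variances. A ratio close to 1 with a small standard error means her original constraint was adequate. A ratio clearly below 1 calls for a look at parentage, sample identity, imputation and relatedness before she blames anything, since data errors are one possibility and weak pedigree links could also push real genetic variance into the residual.

I would return the draft with a request to free the residual and to report GEBV heritability next to the genetic correlation, each with its standard error.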